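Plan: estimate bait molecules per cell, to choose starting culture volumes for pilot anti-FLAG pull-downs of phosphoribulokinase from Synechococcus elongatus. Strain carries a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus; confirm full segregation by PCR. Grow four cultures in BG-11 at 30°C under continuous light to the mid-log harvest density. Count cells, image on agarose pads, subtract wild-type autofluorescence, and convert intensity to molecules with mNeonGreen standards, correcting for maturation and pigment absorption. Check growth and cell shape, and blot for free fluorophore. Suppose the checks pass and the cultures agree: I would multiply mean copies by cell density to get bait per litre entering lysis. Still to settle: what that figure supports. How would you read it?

The camera records green photons, so I first want to know how many come from something other than tagged phosphoribulokinase. Photosynthetic cells would glow even without bait, but wild-type subtraction measures that background. Their pigments can also absorb excitation and emission light, and immature mNeonGreen carries FLAG while staying dark. Both would cause undercounting, and both are corrected for.

Could the fluorescence be real but detached from the bait? Cleaved mNeonGreen would be about as bright as the fusion, but the blot argues against that. Synechococcus carries several chromosome copies, so lingering untagged alleles could make expression uneven or unstable, but full segregation removes that concern. Abundance may also vary with light and growth phase, yet the measurements come from cultures at the intended harvest density under continuous light.

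I also wonder about the enzyme's association with CP12 and glyceraldehyde-3-phosphate dehydrogenase, which is favoured in darkness and might begin on a pad or during harvest. That could redistribute fluorescence and alter which partners come down, but it should have little effect on integrated cell intensity or the number of tagged chains. Oligomerization does not upset the arithmetic either, because each chain carries one fluorophore and one tag.

That leaves the gap between bait in cells and bait on beads. Breakage, solubility, tag accessibility and binding will all reduce recovery. This would matter if the figure were offered as a yield, but it is defined as bait entering lysis, and the pilots exist to reveal those losses.

I would go ahead as planned, reading the figure as an estimate of total tagged chains per litre under these growth conditions, and therefore an approximate ceiling on recovery. I am fairly confident that the remaining calibration error poses little risk when choosing pilot culture volumes.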